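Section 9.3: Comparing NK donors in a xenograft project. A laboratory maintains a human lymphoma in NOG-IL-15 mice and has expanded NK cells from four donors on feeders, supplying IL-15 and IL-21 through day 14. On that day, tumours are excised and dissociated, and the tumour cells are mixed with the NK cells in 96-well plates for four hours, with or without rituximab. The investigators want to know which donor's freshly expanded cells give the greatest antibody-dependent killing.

Cytokine supply at the end of expansion needs special thought when NK cells are to be infused into irradiated mice expressing human IL-15. Activated cells can then cause acute weight loss, and two to four days without cytokines may prevent it. That precaution rests on limited evidence, with mixed results between laboratories, and should be piloted before any infusion.

In this experiment the mice only provide the targets. The NK cells stay in plates, so no animal can react to them. The cultures should therefore be fed as usual, since withdrawal would alter the freshly expanded product that the investigators want to measure.

1. Keep all donors on the same feeding schedule and harvest them together, so that handling differences do not appear as donor differences.
2. Wash the NK cells into assay medium and count the viable cells.
3. Remove dead cells and debris from the tumour suspension, confirm CD20 expression, and label the targets with a tracking dye. Use one pooled preparation for all donors.
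4. Plate a fixed number of targets with NK cells at several ratios, such as 1:1, 3:1 and 10:1, in triplicate.
5. Add rituximab or an isotype control. Include targets alone and targets with antibody alone to measure background death.
6. Incubate for four hours at 37 °C, add a viability dye, and measure the percentage of dead labelled targets by flow cytometry.
7. Calculate specific killing as 100 × (sample death − background death) / (100 − background death), using percentages and the matching background without NK cells.
8. Subtract specific killing with the isotype control from that with rituximab to obtain the antibody-dependent component.

Compare donors across the whole range of ratios, because killing may plateau at the highest one. Confirm the order with an independent expansion before choosing a donor.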